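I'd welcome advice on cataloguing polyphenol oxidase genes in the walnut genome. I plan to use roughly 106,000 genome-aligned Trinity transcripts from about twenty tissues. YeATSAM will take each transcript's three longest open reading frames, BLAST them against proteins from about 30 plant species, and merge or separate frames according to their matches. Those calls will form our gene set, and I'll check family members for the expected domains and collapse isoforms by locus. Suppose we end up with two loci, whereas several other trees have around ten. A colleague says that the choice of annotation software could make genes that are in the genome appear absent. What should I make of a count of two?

The readout responds to RNA that was present in a sampled tissue, assembled into a transcript and recognized by protein similarity. Aligning transcripts to the genome locates them, but does not search the remaining DNA. A locus with no assembled transcript never reaches YeATSAM.

The colleague's concern is fair for short, unusual or heavily spliced genes, but it fits this family poorly. Plant polyphenol oxidases are typically around 600 residues long, with conserved copper-binding regions. Their coding frame should almost always be among a transcript's three longest and match the reference proteins strongly. Turning ten into two would require the software to discard eight such conspicuous genes, which is unlikely.

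The larger gap lies upstream. Family members can be restricted to particular developmental stages or induced by wounding and infection. Twenty tissues give good coverage, but could still miss several such genes. Recent tandem duplicates can also merge during Trinity assembly and be assigned to one locus. Domain checks validate the genes recovered and reveal neither kind of loss.

If walnut really had no additional copies, the pipeline would return two. If it had several silent or nearly identical copies, it could also return two. The comparison with other trees does not settle this, since the family expands and contracts greatly between lineages, and a small walnut family is entirely plausible.

The count therefore means two detected, expressed loci, and is a lower bound on genomic copy number. Before reporting a small family, search the whole assembly, including unplaced scaffolds, with TBLASTN using both walnut proteins and those of other trees. Inspect hits for intact frames and both copper-binding sites, and check genomic read depth for collapsed duplicates. If only the same two intact loci appear at single-copy depth, two is well supported. Simply running another annotator on the same transcripts would not establish that.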